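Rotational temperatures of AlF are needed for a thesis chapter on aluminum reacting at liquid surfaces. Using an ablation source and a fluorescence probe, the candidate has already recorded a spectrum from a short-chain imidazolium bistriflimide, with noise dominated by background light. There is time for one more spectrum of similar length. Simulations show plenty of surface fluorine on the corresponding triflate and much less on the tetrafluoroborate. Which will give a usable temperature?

A temperature fit needs precise line intensities. Signal accumulates as rt, where r is yield relative to bistriflimide and t is time, while background noise grows as √t. Equal precision therefore requires t = t(reference)/r².

Any error in r gets squared, so use a value measured for that anion. Simulated exposure omits chemistry and can miss tenfold, even between anions bearing CF₃ groups. Triflate, at 0.07–0.10, needs roughly 100–200 times longer. Tetrafluoroborate, near 1, fits the slot. Since these values are provisional, first compare one strong line against the reference at matched fluence.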